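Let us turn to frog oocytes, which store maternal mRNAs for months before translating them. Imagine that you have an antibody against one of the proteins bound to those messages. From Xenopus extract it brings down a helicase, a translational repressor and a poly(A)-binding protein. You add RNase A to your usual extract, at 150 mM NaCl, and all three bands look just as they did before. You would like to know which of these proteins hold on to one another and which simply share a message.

Digest again at 450 and 600 mM NaCl alongside 150, and give every concentration its own tube without enzyme. Why? An mRNA-protein particle can apparently fold so snugly that even 100 µg/mL RNase A leaves its connecting RNA intact. Salt can open it up. Until you try that, your three bands fit either explanation.

At the bench, you lyse in 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors, then pre-clear. Put 900 µL into each of six tubes. Two get 3 µL of 5 M NaCl, two get 63 and two get 93, and all will finish at 1 mL. Now add RNase A to 100 µg/mL in one of each pair, and buffer in the other. Notice that the salt is there while the enzyme works. Saving it for the washes is a different experiment.

Half an hour at 25 °C is a first guess, so measure how much RNA is left, because salt affects the enzyme too. Then immunoprecipitate, wash everything the same way and blot. Do this with about four separate batches of oocytes.

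For each lane, take partner over bait. Divide the RNase value by its same-salt control, and trust most the saltiest pair whose control still shows the partner.

Is the answer near one at 150 but low at 600? You have uncovered a hidden RNA bridge. Low everywhere would mean an exposed bridge. Near one everywhere suggests a link through protein, more persuasively if a neighbor came off, though it doesn't prove contact. If the poly(A)-binding protein stays, try RNase I, because RNase A barely cuts poly(A). And if salt alone removes a band, you cannot classify it, so try something in between.

The evidence for this protection is slim and comes from cultured cells, so check your oocytes on sucrose gradients after low- and high-salt digestion. Freed bait should run lighter.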